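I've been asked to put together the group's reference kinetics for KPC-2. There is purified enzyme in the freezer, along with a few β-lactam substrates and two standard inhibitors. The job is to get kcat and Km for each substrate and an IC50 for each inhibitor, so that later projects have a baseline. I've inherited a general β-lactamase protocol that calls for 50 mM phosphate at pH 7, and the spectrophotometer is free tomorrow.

Before I copy that protocol, I need to think about its buffer. Phosphate competes for the KPC-2 active site with a Ki of about 7 mM, so I would be working at seven times the Ki of an inhibitor. From Km × (1 + [phosphate]/Ki), my Km values could be around eight times too large, and my IC50 values would be severalfold high as well. I'd still get tidy hyperbolas and a sensible kcat, so nothing would warn me.

I'll make up 10 mM HEPES with 150 mM NaCl and 0.1 mg/mL BSA, at pH 7.0. I mustn't strengthen the HEPES for extra capacity, because that also pushes Km up. What is the enzyme stored in? If it's phosphate, I need to dilute that below 0.5 mM.

I also want my own check, as the evidence is thinner for substrates other than cephalothin. I'll repeat the saturation curves in 10, 30 and 100 mM buffer at the same pH, evening out ionic strength with NaCl. If Km creeps upward and kcat doesn't move, I'm seeing competition.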